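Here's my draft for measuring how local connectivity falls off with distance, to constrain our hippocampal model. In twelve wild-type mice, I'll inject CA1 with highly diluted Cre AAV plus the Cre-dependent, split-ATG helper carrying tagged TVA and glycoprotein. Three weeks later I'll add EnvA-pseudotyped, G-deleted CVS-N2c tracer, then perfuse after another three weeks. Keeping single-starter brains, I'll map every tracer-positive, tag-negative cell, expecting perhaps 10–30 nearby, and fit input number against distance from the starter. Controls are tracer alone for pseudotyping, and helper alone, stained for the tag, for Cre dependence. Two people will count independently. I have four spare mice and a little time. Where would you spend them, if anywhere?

With only 10–30 nearby inputs expected per brain, a handful of wrongly labelled cells could reshape your curve, especially if they cluster at the injection site. So I would look at each way a cell could become tracer-positive and tag-negative without being connected to the starter.

Contaminating unpseudotyped virus is one route, and your tracer-alone control covers it. Substantial Cre-independent helper expression is another, and staining helper-alone brains should reveal that. But EnvA virus can enter cells carrying far less TVA than an antibody can detect, and then replicate until they are brightly labelled. Such a cell would look exactly like an input. Neither control would catch it, since one has no TVA and the other has no tracer.

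The split-ATG design lowers this risk by suppressing translation from the unrecombined cassette. It does not protect against genomes that recombined during plasmid or virus production, so it cannot guarantee that your particular batch is clean. Diluting Cre does not help either, because the helper is still present in many cells. Any directly infected cells would follow the spread of the helper injection, producing a plausible decline with distance that your model would absorb as connectivity. Two independent counters would agree on those cells and both be misled.

A starter dying before perfusion could also make a two-starter brain look like a single-starter one. The lower toxicity of CVS-N2c reduces that risk without eliminating it, but four mice would do little to quantify it. Nor would four more experimental animals add much, since only some would yield a single starter.

I would give all four spare mice helper followed by tracer, with no Cre, using the same batches, doses and three-week intervals, before committing the twelve. If they show essentially no labelled cells around the site, proceed unchanged. If they show even a few per brain, lower the helper dose or replace the batch, and establish a clean no-Cre result before mapping, because you could not identify the false inputs afterwards.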